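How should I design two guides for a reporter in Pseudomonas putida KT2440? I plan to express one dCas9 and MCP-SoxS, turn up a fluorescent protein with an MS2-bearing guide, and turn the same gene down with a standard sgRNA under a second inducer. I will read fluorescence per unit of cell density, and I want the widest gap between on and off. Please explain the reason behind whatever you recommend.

**Best answer:** Give your repressing guide the same MS2 scaffold as your activator, and aim it downstream of the promoter. In E. coli reporters, a guide bound there represses even with MCP-SoxS present.

In those circuits, inducing a plain sgRNA strongly lowers activation even when it has no target. If both guides target one gene, activation is very weak before you even induce the sgRNA. Matching the scaffolds removes the first problem and restores good activation in the second case.

Nobody has established why. The sgRNA may win the competition for dCas9 by binding more tightly or being more abundant, and leaky expression might account for the uninduced effect.

The evidence comes from one E. coli strain, and labs differ in their results, so test P. putida yourself. Read fluorescence with neither inducer, each alone and both, with and without the repression site. Without the site, inducing the repressor should leave activation intact. With the repressor uninduced, both versions should activate similarly. Build the matched pair, and keep it if it passes and represses enough.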